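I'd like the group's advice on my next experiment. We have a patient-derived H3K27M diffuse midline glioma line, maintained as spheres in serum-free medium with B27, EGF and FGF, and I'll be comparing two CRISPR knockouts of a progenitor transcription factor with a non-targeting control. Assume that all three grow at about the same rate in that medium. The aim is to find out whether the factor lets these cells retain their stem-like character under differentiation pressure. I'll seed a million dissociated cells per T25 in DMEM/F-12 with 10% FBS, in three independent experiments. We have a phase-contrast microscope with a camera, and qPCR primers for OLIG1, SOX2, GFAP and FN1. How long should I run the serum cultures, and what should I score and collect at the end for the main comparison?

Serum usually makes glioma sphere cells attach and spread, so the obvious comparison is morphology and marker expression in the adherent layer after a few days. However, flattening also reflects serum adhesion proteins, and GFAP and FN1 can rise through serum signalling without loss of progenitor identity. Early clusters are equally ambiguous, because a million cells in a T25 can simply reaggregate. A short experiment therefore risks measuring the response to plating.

Stronger evidence would be something that plating cannot explain, such as new spheres growing after the original clusters have gone. A flattened cell may either have lost that ability or merely stopped showing it, and a photograph cannot distinguish the two. The endpoint should therefore leave time for recovery.

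Whether recovery happens, and when, cannot be calculated from the setup. It has been found experimentally in a few H3K27M lines that controls and knockouts can both flatten and pass through two to three weeks of increased death, after which controls regrow floating spheres. Knockouts lacking a required factor may never do so. Attached control cells can also silence the factor and resemble knockouts, so pooled or monolayer RNA can conceal the difference.

The cultures should run for five weeks without passaging, with half the medium changed twice weekly and floating cells returned. Weekly photographs will reveal whether spheres disappear and then re-emerge. The main comparison is floating spheres in ten random fields per flask, for each knockout against control across the three experiments. Spheres and adherent cells should then be harvested separately for OLIG1, SOX2, GFAP and FN1. If controls have no spheres yet, the harvest should wait, and if none appear within a few months, this readout is uninformative for the line.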